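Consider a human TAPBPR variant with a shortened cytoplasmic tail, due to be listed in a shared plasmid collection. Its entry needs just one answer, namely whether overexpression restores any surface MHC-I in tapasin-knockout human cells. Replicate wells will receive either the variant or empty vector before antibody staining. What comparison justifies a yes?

Vector wells give V, the sum of background and residual MHC-I staining. Assuming identical handling keeps background equal, variant wells give T = V + R, where R is restored staining. Hence R = T − V.

Reading R as peptide editing would be unsafe, because intracellular TAPBPR also rescues with the binding-disrupting TN6 mutation. That question would call for an HLA-G transmembrane chimera. This entry asks only about restoration, which R measures whatever its cause. Run the planned comparison, and enter yes for an R reliably above zero.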